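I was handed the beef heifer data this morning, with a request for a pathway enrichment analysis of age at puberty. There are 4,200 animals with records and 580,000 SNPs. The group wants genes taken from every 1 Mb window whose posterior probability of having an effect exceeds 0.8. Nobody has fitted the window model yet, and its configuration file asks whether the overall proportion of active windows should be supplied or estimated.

My gene list hangs on that setting. If I estimate the proportion from this many SNPs with a shared effect variance, nearly every window could become active, probably by absorbing noise, and I would be testing most of the genome for enrichment. Separate window variances would just hand back my initial guess, since shrinking a window can substitute for dropping it.

Removing markers leaves the causal loci where they are. So I'll keep about 50,000 at even spacing and estimate the proportion there with a shared variance, allowing about ten SNPs per active window. With w of W windows active, each update comes from Beta(1 + w, 1 + W − w). I'll launch from 0.04 and 0.4 and be suspicious if the chains stay put or climb towards one. Agreement alone proves little, and the approach is unproven on real traits, so I'll also try recovering known proportions simulated on these heifers.

Then I'll supply the pilot mean as a constant for all 580,000 SNPs, with about two SNPs per active window and the variance prior updated. I'll report which pathways survive at both credible limits.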